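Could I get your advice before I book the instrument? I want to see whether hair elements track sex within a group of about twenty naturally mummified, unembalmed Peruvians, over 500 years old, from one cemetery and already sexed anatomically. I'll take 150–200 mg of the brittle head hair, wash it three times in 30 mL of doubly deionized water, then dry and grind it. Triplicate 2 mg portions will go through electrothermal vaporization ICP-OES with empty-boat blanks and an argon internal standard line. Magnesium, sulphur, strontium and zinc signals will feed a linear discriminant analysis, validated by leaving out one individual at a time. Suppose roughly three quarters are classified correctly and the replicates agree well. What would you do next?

Three quarters of twenty is about fifteen people. If the sexes are evenly represented, guessing would do that well roughly one time in fifty, so it's encouraging, although the true accuracy could lie anywhere from about 50% to 90%. You're right to leave out whole individuals, since that stops anyone's replicates from helping to classify them.

I wonder briefly about the wash. Water removes loose dust and soluble salts, but it will leave grease and some bound soil minerals, particularly magnesium and strontium. Could that manufacture a sex difference? The residue would have to differ systematically between men and women, and these people share a cemetery, weren't embalmed and will all be washed identically. Patchy soil uptake should mostly add scatter and make classification harder. Even a residue from sex-specific grooming would still be hair composition tracking sex, which is all you're asking. A harsher wash could remove some of the hair's own elements and damage fragile material, so I'd keep the water.

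The good replicates tell me that 2 mg represents the ground powder adequately. That leaves the number of people as the main limit on precision, and further runs of the same powders won't improve it.

Next, then, I'd shuffle the sex labels among individuals a few thousand times, repeating the whole validation each time, to get a chance level that suits your actual sex ratio. I'd report accuracy for each sex, with confidence intervals, and plot the four elements to see which carry the separation. If the result beats the shuffles, you can say that hair elements carry moderate information about sex in this group, and the follow-up is to fix the model and test it blind on additional sexed individuals. Go ahead and book the instrument with the protocol as it stands.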